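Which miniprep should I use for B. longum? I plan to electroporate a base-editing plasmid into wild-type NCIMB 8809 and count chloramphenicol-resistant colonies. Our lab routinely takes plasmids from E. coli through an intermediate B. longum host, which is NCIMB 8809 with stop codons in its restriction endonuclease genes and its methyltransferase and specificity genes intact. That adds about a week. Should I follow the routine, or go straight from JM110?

Going straight from JM110 would probably leave you with few or no colonies, and you might wrongly blame the construct. Follow the routine.

An intermediate host needs a second look when it comes from a different strain than the recipient, even within one species. B. longum DSM 20219, for example, is transformed worse by plasmid from a restriction-deficient NCIMB 8809 derivative than by unmethylated E. coli plasmid. With that kind of pairing, you would start from unmethylated DNA and adopt the donor only after a direct comparison.

Your intermediate, however, was made from the very strain you want to transform. It still methylates DNA in the NCIMB 8809 pattern, which protects the plasmid from your recipient's restriction enzymes. Expect about 100 to 1,000 times as many transformants per microgram as with unmethylated DNA, or more. There is no need to compare sources.

Spend the week preparing the plasmid in your usual host. Then electroporate 250 ng into 100 µL of wild-type competent cells, recover anaerobically for 2.5 hours at 37°C, and select on 10 µg/mL chloramphenicol.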